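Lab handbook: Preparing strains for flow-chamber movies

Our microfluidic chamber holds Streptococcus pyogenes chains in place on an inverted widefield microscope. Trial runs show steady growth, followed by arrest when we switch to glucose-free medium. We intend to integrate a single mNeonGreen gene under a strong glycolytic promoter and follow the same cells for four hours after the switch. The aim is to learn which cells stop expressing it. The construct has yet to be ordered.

Order the reporter with an LDD-ending ssrA degradation tag. Arrested cells no longer dilute their protein, so an untagged reporter stays bright after shutdown. The familiar remedy from E. coli, the ASV ending, makes single-copy mNeonGreen almost invisible in this species, and tracking cells in a chamber does not restore that signal. LDD, despite its reputation as a non-degradable control, stays visible and has a half-life near three hours.

1. Encode codon-optimized mNeonGreen, the full S. pyogenes tag with its last three residues changed to LDD, and a stop. Other endings can be made later by PCR.
2. Build untagged and promoterless strains at the same locus, because location alters expression.
3. Perfuse RPMI-based defined medium to keep autofluorescence low. Begin with a 100× objective and exposures near 300 ms.
4. Confirm that growing cells stand clearly above the promoterless strain. This check comes before any comparison of speed, since half-life is a poor guide to brightness.
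5. Give exponentially growing, susceptible cells 100 µg/mL spectinomycin, and give a parallel channel water. Subtract background, then compute k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Image the untagged strain identically so that bleaching is not mistaken for degradation.
6. Record frames during growth, at arrest and every hour afterward. With complete shutdown and unchanged exponential decay, expect losses of roughly a fifth at one hour, half at three and 60% at four. Silent cells will therefore still be visible.
7. Apply the block again in a run at arrest. Compare treated and untreated single-cell distributions before calling bright cells active, because starvation may slow degradation.

These expectations rest on one strain, promoter and fluorophore, with brightness judged qualitatively and decay measured in bulk, so rely on your own calibration. However often you take frames, LDD cannot separate shutdown times that differ by minutes.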